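An immunologist would assume that B cells with mutated antibody genes carry GL7, the usual badge of the sites where mutation happens. I read that some don't, probably because they lose it while becoming antibody secretors. Sorting on it leaves a collection skewed toward early stages.

Biochemists similarly expect two subunits of a membrane complex to capture each other. Real pairs often manage only one direction, perhaps because they separate during handling or a tag is covered. In both cases, a positive result is useful, but its absence gets overinterpreted.

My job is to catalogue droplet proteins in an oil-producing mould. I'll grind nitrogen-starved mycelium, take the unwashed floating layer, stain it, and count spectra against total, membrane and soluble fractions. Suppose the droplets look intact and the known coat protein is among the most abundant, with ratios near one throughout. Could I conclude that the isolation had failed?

I'd be making one expected property compulsory, and doing that throws out whatever is real but atypical. Enrichment is my GL7, or my reverse capture. The match is imperfect, because here a single atypical protein could cost me the entire dataset.

In crude algal preparations, a true coat protein can be unenriched against every control while the material remains usable. Dilution by contaminants and leakage into controls are possible explanations. For a mould I can only suspect the same, but those ratios alone wouldn't establish failure.

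I'd keep the preparation on the strength of its intact droplets and abundant marker, without turning the marker's ratio into a cutoff. Proteins with at least two peptides, found in every droplet replicate, would qualify simply by reaching the top 10% in length-normalised abundance. Neither starvation induction nor hydrophobic anchor predictions would override that. After setting aside obvious contaminants, I'd tag the leaders, including a few unenriched ones, and see whether they surround stained droplets.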